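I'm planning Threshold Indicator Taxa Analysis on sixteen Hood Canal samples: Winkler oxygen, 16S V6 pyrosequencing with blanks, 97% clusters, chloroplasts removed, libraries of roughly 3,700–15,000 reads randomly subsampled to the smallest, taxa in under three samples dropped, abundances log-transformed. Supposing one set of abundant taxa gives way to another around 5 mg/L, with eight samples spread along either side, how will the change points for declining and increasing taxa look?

An abundant taxon's signal first passes through extraction and PCR, which can bias its share of reads but should do so similarly on either side of 5 mg/L. Clustering short V6 reads at 97% could merge relatives with opposite oxygen preferences, though this would have to affect most of the responding taxa to hide a wholesale replacement. Chloroplast removal discards algal plastid reads, and the occurrence filter mainly removes rare clusters.

Subsampling leaves behind up to three quarters of a library, so the draw could conceivably move the threshold. However, a taxon at 2% still yields about 74 of 3,700 reads, with a standard deviation of roughly 9. That noise is far smaller than a severalfold turnover, and matters mainly for taxa with only a few reads. Log transformation compresses the contrast but preserves which samples are high and low.

The change points for declining and increasing taxa should therefore both cluster near 5 mg/L, with the sum(z−) and sum(z+) peaks coinciding or lying a sample or two apart. Low-oxygen taxa will be the decliners as oxygen rises, and high-oxygen taxa the increasers. Eight samples per side permits that split, and the bootstrap intervals should overlap, their width set mainly by sample spacing and the sharpness of the turnover.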